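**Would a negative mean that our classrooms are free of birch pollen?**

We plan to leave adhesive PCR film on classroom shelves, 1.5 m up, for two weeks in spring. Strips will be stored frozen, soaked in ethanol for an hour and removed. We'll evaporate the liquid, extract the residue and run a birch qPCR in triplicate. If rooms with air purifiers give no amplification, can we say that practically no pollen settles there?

**Best answer**

Look at what goes into your extraction. You collect on one material, but analyse a liquid that has merely been in contact with it. Whenever a sample is handed on like that, the assay sees only what makes the crossing and survives purification. A failed handover then looks just like an empty collector.

Your handover is from film to ethanol to residue. Any loss pushes the result down, so you could credit the purifiers with removing pollen that disappeared at your bench.

With fungal spores, soaking adhesive PCR film in ethanol or acetone and extracting the residue can lose the entire qPCR signal, for unknown reasons. Bead-beating the film itself recovers about as much DNA as directly pipetted spores, provided that the adhesive stays intact. For pollen this is only a suspicion, so test it before spring.

Dry a tenfold pollen series overnight onto 3 × 1 cm pieces of Microseal 'B', which tolerates beating. Put one set through your soak. Fold the others loosely and beat them in PowerSoil Pro tubes with 800 µL of lysis buffer. Include identical aliquots without film, unused film and reagent blanks. If the beaten film yields about as many copies as the no-film aliquots, extract the classroom strips that way, and report negatives as below the lowest load that consistently amplifies.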